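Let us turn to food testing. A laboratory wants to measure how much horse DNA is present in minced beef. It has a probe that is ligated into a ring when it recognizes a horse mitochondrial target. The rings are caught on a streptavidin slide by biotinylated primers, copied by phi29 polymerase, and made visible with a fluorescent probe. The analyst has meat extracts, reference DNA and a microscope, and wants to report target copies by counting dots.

What has to be true for a dot to mean a molecule? Each ring must make one object that you can see. With everyday phi29 buffer, however, the product straggles across the slide, faint and lumpy. The computer misses one product entirely and calls the next one three.

So remember this ingredient: 15% PEG 4000, present while the polymerase works. You get approximately one bright, round dot for every ring caught, and it stays round when the PEG is rinsed off. You might reach for compaction oligonucleotides instead, but they yield only a small fraction as many dots, and using both brings no gain.

Here is how you run it. Give the rings two hours at 37 °C to attach, in 5 mM Tris at pH 7.5 with 1 M NaCl, 0.5 mM EDTA and 0.05% Tween-20. Don't dry them down, or nearly all will go undetected. After two washes, add your reaction: 27.75 µl of water, 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs and 1 µl of enzyme at 10 U/µl. Leave it sealed in a humid box for another two hours at 37 °C, and wash twice more. Stain at that temperature for ten minutes with 100 nM fluorescent probe in attachment buffer containing 10% dextran sulfate. Rinse, photograph three or more fields at 20×, and multiply your average count by the ratio of well area to field area.

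Should you trust the answer? The 15% figure comes from one type of slide, so look at dot number, brightness and roundness with 0, 10, 15 and 20% on yours. Use digital PCR over the ligation junction to find rings added minus rings unbound, which your total should nearly match. Dilute your reference and look for a log-log slope near one, remembering that dots merge above roughly 10 pM.

Finally, only about half the rings get caught, and some horse targets never produce a ring. Calibrate both losses before reporting copies.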